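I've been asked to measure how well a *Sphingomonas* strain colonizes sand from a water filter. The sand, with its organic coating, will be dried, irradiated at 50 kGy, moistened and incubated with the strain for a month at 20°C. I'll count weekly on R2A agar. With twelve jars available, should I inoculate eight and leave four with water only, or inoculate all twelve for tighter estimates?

Using all twelve would mean accepting a zero that nobody has measured. Suppression is often incomplete, and a small leak can have large consequences given time. I'm reminded of flies whose gene knockdown is supposedly held off until adulthood. The repressor works only partly, so they can emerge already impaired, and the damage gets blamed on the adult treatment.

My leak would be sand bacteria that outlast irradiation. They would have dead biofilm to eat and a month to multiply, and R2A grows all sorts. I could report vigorous colonization by a strain that had barely grown. Extra replicates would only make that error more precise.

I'll take eight and four. Dried soil can contain live *Deinococcus* after repeated high doses, so I can't equate 50 kGy with sterility, although for this sand I have only a suspicion. I'll incubate and plate a moistened portion first, then autoclave and retest if anything grows. The four uninoculated jars will be plated every week, including the last, and their plates kept at least seven days. I'll also check colony types by strain-specific PCR before entering any total as *Sphingomonas*.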